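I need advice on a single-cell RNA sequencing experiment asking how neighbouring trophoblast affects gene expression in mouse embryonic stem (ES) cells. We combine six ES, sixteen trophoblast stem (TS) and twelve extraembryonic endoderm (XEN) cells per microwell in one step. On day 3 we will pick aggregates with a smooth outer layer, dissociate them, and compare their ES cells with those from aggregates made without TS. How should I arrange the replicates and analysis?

Twelve XEN cells per well puts your comparison at risk. XEN outcompetes TS for the ES surface, and at that dose may surround ES alone. Both groups would then lack ES–TS contact, so a small expression difference could be misread as weak trophoblast influence. Dissociation would erase the evidence.

Before sequencing, test four, five, eight and twelve XEN cells with your other numbers fixed. Scarce XEN should leave space for TS during the first day's sorting. Stain every lineage on days 1 and 3, treating early sealing of ES as a sign of excess. Adopt a dose that gives touching compartments under one coat by day 3. The threshold is uncertain and laboratories report conflicting outcomes, so confirm the effect in this pilot.

Use live lineage labels to pick structures with verified contact, since smoothness does not establish it. Seed generously, as most will fail. Give controls the same XEN dose, prepare at least three independent batches, and compare ES counts summed per sample, with batch in the model.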